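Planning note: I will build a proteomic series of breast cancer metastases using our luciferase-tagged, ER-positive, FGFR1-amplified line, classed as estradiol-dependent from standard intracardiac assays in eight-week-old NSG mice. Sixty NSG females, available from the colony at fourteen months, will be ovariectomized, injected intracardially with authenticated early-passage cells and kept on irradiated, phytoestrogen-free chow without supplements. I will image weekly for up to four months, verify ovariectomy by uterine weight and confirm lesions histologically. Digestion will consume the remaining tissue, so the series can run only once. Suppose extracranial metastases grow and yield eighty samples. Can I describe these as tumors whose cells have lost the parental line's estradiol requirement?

We are comparing dependence measured in eight-week-old mice with growth in fourteen-month-old mice, so either the cells or their surroundings could explain the difference.

Let's take leftover estrogen first. Ovarian estradiol clears within hours to days, which is negligible against four months. The chow removes dietary estrogens, and uterine weight will expose functioning ovarian remnants. Extragonadal synthesis is low in mice, although a small uterus cannot exclude local production. Authentication and histology deal with mistaken cells and false imaging signals. We can reasonably say these tumors grew under very low systemic estradiol.

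Did the cells have to change to do so? Going from one cell to a lesion of a million takes about twenty doublings, or one every six days over four months. A line that doubles every couple of days under favorable conditions could manage that at a third of its usual rate. Selection of independent variants is possible in that time, but partial support of unchanged cells would be enough.

Such support is plausible here. An extra year of aging alters marrow, fat and inflammatory signaling, while ovariectomy increases bone resorption and the release of stored growth factors. Our line is FGFR1-amplified, and FGF signaling can sustain ER-positive cells deprived of estrogen. We do not know that aged tissues supply enough, but the young-mouse assays never tested it. The parental cells might grow in these hosts from the outset and still need estradiol in young ones. Eighty samples cannot separate these explanations because all share the aged background, and their proteomes could reflect either reversible signaling or stable change.

Calling this a lost requirement therefore risks crediting the cells with something the host provides, and digesting everything would make that impossible to resolve. We should cryopreserve viable cells from representative lesions before digestion, then compare them with parental cells in the original young-mouse assay, ovariectomized with and without estradiol. Unless the recovered cells grow where the parental cells fail, we describe the series as metastases that grew in aged, ovariectomized mice without estradiol supplementation.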